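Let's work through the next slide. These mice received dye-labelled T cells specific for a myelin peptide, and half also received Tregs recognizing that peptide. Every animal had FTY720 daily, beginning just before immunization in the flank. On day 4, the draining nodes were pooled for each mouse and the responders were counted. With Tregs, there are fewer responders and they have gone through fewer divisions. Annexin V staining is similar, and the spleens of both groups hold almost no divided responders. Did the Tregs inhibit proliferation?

The daily FTY720 is what should catch your eye. It stops lymphocytes from leaving lymph nodes, both groups had it throughout the response, and the spleens tell you that it worked.

Why does that matter? In an untreated mouse, responders divide and then set off for the spleen and tissues. Antigen-specific Tregs appear to hold them back, so a suppressed node can look busier than a control node whose cells have moved on. In that setting, you would need counts and dye profiles from several organs on consecutive days before deciding anything.

In these animals, though, the exit was shut for everyone. The daughters are still where they were born, and you can compare the nodes in the ordinary way. Gate out the Tregs, take absolute counts, and compute the expansion index, ΣNᵢ/Σ(Nᵢ/2ⁱ), where Nᵢ counts the cells in generation i. We have fewer cells, fewer divisions and no sign of extra death. So yes, the Tregs had inhibited proliferation by day 4.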